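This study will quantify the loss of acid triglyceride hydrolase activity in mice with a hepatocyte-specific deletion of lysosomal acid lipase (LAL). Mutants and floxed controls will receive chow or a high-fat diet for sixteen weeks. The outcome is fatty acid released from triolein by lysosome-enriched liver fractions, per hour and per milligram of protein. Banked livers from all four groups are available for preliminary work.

The conventional choice would be to compare total rates on a phosphatidylcholine (PC) emulsion. That could show little or no loss, because LAL requires anionic phospholipids for full activity and other hepatic acid lipases do not.

Our primary substrate will therefore contain 300 µM triolein, 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate, at pH 4.5. A secondary emulsion with 45 µM PC alone will serve to examine the other lipases. Detergent will be held constant, and lysosomal enrichment will be verified in every group.

The primary endpoint will be activity with vehicle minus activity with 20 µM Lalistat 2. Resistant activity will be reported separately in absolute units. Mutants may retain some sensitive activity, since other cells still make LAL.

Because evidence on residual activity across diets is limited, we will first test both emulsions on the banked tissue, expecting wider separation with anionic lipids. The primary endpoint's genotype difference Δ and standard deviation will set group size at approximately 16(SD/Δ)² + 1 for 80% power.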